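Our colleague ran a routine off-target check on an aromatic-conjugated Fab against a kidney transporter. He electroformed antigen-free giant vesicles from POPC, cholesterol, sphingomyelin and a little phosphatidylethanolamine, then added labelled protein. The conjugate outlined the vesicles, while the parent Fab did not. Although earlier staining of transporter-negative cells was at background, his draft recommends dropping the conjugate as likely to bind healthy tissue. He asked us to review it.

The recommendation goes beyond what these vesicles can show. They copy a cell's lipids but omit its glycocalyx, the likely reason the negative cells stayed unstained. Both cholesterol and phosphatidylethanolamine also favour adsorption of aromatic conjugates, probably by leaving hydrophobic sites exposed between headgroups. He has detected intrinsic lipid affinity, which can exaggerate off-target risk.

We ask him to retain his lipid proportions and introduce DSPE-PEG2000 in steps from 0 to 5 mol%. At the working Fab concentration, he should score at least 20 antigen-free vesicles per step as equatorial intensity divided by background. The first step at which conjugate and parent read alike becomes the assay formulation. About 3 mol% is a reasonable expectation, though experience is limited to one Fab modified two ways.

He must then show that the coated membrane still permits recognition. Vesicles with one anchored epitope per 250 lipids should bind the conjugate, while alanine-mutant and empty vesicles should not. If cells with and without transporter show the same specificity, his original images are no reason to abandon the candidate.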